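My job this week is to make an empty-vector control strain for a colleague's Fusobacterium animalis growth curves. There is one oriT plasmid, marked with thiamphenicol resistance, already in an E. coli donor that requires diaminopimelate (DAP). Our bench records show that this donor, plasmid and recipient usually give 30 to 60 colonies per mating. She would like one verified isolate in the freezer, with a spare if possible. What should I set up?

The question is whether colony supply limits anything. It does when a mixed pool has to enter F. animalis, because transfer runs at only 10^-8 to 10^-7 per untreated recipient and every construct needs its own transfer event. For that kind of job I would scale up and give the recipient 15 minutes in 12% ethanol, washing it before it met the donor.

This request involves a single plasmid, though. The coverage rule, k × ln(20k), gives about three expected transconjugants for k = 1, and our routine mating supplies at least ten times that. Even siblings are harmless, since any correct colony will do. I will run the usual untreated mating at our usual volumes.

1. I grow the donor for about 9 hours with DAP and plasmid selection. Three hours in, I start the recipient anaerobically in tryptic soy broth containing 5 µg/mL hemin and 1 µg/mL menadione, giving it about 6 hours.
2. I spin both cultures at 3,500 × g for 5 minutes and wash them in medium without antibiotic.
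3. I combine them in 1 mL of the supplemented broth and spin at 1,500 × g for 5 minutes.
4. I spot the cells on Columbia agar containing hemin, menadione and 300 µM DAP, then incubate anaerobically at 37°C for 18 to 20 hours.
5. I spread the growth on agar with 5 µg/mL thiamphenicol and no DAP, still anaerobically. Omitting DAP removes the donor, and plates of each parent alone will reveal any background.
6. I restreak three colonies, confirm species and plasmid by PCR, and freeze two good isolates.

Any further colonies would only be discarded, so there is nothing to gain from optimizing this mating.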